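Embryonic neurons spread evenly over stripes of a guidance protein are easily called indifferent to it, especially when other neurons avoid those stripes. Yet with fivefold more protein, the indifferent population can gather on them.

Likewise, a mutant of the yeast kinase Chk1 can look unphosphorylated on a blot where wild type responds clearly. Enriching the protein and using a phospho-specific antibody can reveal its faint response. Both routine tests suit strong responders and miss weak ones.

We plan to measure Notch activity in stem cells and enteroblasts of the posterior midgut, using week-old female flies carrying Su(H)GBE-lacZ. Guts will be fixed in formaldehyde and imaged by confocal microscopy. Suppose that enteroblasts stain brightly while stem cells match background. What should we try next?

One assay is judging two populations, and success with the stronger says little about its reach. Like the Chk1 mutant, stem cells have real activity below detection, and would be wrongly scored as inactive. Strengthening the stimulus, as with the stripes, would alter the baseline we want, so change the readout.

1. Use E(spl)mβ-lacZ, which detects weak stem cell activity alongside the much stronger enteroblast signal.
2. Identify stem cells by small size and Delta staining, and subtract the median intensity of matching reporter-free cells.
3. Drive Notch RNAi with esg-Gal4 and temperature-sensitive Gal80, shifting adults from 18°C to 29°C for up to a week. Confirm that the stem cell signal disappears while temperature-matched controls retain it.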